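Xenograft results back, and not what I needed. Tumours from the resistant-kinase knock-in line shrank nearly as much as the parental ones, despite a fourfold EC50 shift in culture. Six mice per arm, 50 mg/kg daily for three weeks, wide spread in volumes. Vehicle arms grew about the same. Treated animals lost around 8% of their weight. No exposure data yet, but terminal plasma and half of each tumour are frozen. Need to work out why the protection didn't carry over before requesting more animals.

My best bet is that 50 mg/kg gave enough exposure to inhibit the mutant too. A fourfold shift is a narrow window, and the weight loss hints that you're dosing near the top of the range. Next most likely is that shrinkage depends on another target, in the tumour or its vasculature. Loss of the resistant allele comes third, mainly if the line wasn't clonal.

Your frozen samples can help separate these. Send plasma and a piece of tumour for LC-MS, and compare unbound concentrations with both culture EC50s, corrected for serum binding. Blot all four arms for a direct substrate's phosphorylation, and save some tissue for genotyping. Check the time since the last dose first, because trough samples can miss hours of complete inhibition.

If signalling is suppressed in both genotypes and exposure is high, you probably overwhelmed the mutation. If it persists only in the knock-in tumours despite shrinkage, suspect another target and try a structurally unrelated inhibitor. If the allele is depleted, reclone.

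Also fit each animal's log volumes over time and get a confidence interval for the genotype by treatment interaction, since six variable mice per arm could hide partial protection.

If exposure explains it, request a small pilot at roughly 5, 15 and 50 mg/kg, measuring target inhibition at peak and trough. Should no dose separate the lines, you need a more resistant allele.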